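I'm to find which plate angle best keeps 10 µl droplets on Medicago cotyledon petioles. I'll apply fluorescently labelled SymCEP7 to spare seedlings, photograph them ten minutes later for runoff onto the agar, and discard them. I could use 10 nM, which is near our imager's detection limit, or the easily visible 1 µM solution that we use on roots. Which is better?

The second choice takes a concentration from one delivery route to another. That can mislead when the new route avoids a barrier, because the target may receive far more. It's probably why SymCEP7 behaves so differently when it needn't cross the root endodermis: on petioles it promotes nodulation at 10 pM to 10 nM, does nothing detectable at 100 nM, and inhibits at 1 µM. The schedule shifts too, from 48 hours ahead for roots to no later than inoculation for shoots.

But to spoil my answer, that response would have to affect what I measure. Nodules take days to form, and these seedlings will be discarded after ten minutes. However inhibitory the dose, I only need to see where the liquid goes, and a faint tracer could hide a leak. I'll use 1 µM at every angle.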